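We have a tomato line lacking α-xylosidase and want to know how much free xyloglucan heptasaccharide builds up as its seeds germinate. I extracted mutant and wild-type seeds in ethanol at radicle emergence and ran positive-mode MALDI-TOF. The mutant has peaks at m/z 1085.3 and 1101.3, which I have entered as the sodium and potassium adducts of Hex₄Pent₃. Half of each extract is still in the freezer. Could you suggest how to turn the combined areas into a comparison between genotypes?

Identify 1101 before combining anything. Free xyloglucan fragments can be substantially oxidized in germinating seeds lacking this enzyme. The evidence comes from Arabidopsis, so tomato needs its own test. Routine TOF cannot separate the oxidized sodium adduct (1101.333) from the unmodified potassium adduct (1101.312), and your sum could hide a major product.

Dry the remaining extracts, redissolve them in water, and run LC with high-resolution negative-mode electrospray. Deprotonated ions carry no metal, so the unmodified sugar appears at 1061.341 whichever adduct it formed before. An oxidized form stays 15.995 Da higher, at 1077.336.

If that ion is present, fragment it. A loss of 136 Da to give 941, in place of the usual 120 Da cross-ring loss, puts the oxygen on the reducing-end hexose. Take an unmodified standard through the extraction to check for oxidation during handling.

Then compare genotypes for each form separately, normalizing to sucrose if its level is stable. The oxidized sugar may ionize better, so you will need standards before quoting molar proportions.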